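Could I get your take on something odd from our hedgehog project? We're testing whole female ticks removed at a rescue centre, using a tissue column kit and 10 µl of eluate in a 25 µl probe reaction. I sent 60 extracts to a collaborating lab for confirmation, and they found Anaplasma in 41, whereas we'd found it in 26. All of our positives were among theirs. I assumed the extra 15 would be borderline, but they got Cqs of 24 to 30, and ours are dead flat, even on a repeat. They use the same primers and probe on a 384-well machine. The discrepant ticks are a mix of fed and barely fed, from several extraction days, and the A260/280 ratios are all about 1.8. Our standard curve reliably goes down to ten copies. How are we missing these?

My bet is PCR inhibition. Eluate makes up 40% of your reaction, whereas a 384-well lab probably adds only 1 to 2 µl, perhaps to a more tolerant mix. Even flat ticks taken off hosts can yield inhibitors that silence some extracts completely while others amplify normally. Columns can also carry over ethanol, and neither a good A260/280 nor clean standards rules inhibition out.

Rerun several discrepant extracts at your usual input, at 2 µl, and at 10 µl of a 1:10 dilution. Tenfold dilution costs only about 3.3 cycles, so these should remain detectable. Alongside, spike about 1,000 copies of standard into neat extract and into water. Signal appearing on dilution, or a spike that fails or is delayed by over two cycles, confirms inhibition.

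If so, try 2 µl per 25 µl reaction, in duplicate. This behaviour may not hold in every lab, so check that volume by spiking 40 to 50 negative extracts across feeding stages, going lower if any fail. Add an internal amplification control, but spike each target itself for this check, since one can fail while another amplifies. Then retest all your negatives, including any beyond these 60. For stubborn extracts, try BSA at 0.4 µg/µl or an inhibitor-tolerant mix. In future preps, use half a tick if engorged and do a dry spin before eluting.

If the spike amplifies normally and dilution recovers nothing, ask for their template volume, mix, cycling conditions and blank results, since your conditions might be less forgiving of a variant strain. Then swap blinded aliquots and sequence a second target, such as groEL, to exclude contamination or a mix-up at their end.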